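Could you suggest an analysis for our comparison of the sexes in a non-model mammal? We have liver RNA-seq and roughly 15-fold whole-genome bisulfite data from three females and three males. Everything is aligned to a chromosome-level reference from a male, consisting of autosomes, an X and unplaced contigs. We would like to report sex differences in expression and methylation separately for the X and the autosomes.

Most people would first keep the sites covered in all samples and split the results by chromosome name. Here that could mislead you. A male reference may carry long Y segments under other names. Their genes would look male-biased, and the shared-coverage filter would erase the evidence that females lack the DNA.

1. Take depth from the bisulfite alignments, including sites without reads, and normalise each individual to its autosomes.
2. Compute S = 1 − (mean female depth / mean male depth) in windows along every chromosome and for each unplaced contig. Widen the windows until the autosomes look steady.
3. Read values near −1 as X-specific, near 0 as autosomal or pseudoautosomal, and above about 0.7 as possible Y. That threshold can miss a quarter to a third of Y fragments, so see where Sry scores and leave intermediate regions unassigned.
4. Check that candidates are consistent across individuals and expressed only in males, if at all. Verify them by male-specific PCR.
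5. Remove those blocks and their genes, then run your X and autosomal comparisons.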